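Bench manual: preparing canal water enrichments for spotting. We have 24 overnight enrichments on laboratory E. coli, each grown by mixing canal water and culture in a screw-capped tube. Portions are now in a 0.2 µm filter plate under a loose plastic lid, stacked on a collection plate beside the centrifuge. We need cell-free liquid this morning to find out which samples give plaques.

These enrichments have already grown in capped tubes, so the plate serves only as a filter. Adhesive film is needed when membrane-bottom wells incubate on a sample for hours or days, losing liquid and phage yield under a loose lid. A brief spin involves no such incubation.

1. Keep the ordinary lid, because drying over a few minutes is negligible.
2. Leave the underdrain attached to guide each filtrate into its own well.
3. Balance and spin at 2,000 × g for 10 minutes to remove cells.
4. Spot the filtrates on host lawns to detect phages.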